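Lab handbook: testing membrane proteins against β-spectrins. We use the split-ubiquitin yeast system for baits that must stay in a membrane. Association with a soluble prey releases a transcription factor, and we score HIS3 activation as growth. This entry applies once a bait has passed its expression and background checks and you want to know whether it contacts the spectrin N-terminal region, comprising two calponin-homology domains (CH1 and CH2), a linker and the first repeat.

The customary panel cuts only between domains to protect folding, but an inhibitor inside a domain then travels with every prey containing it. In β-spectrin, the first CH2 helix can keep binding barely detectable even after CH1 is removed.

1. Mark individual helices using a structure or alignment, and transfer activating truncations known from relatives. Domain annotations alone will not show where to cut.
2. Build the essential prey, which starts immediately after the first CH2 helix. Keep the rest of CH2, the linker and the first repeat, because a site can straddle their junctions.
3. Build its twin with the helix restored. This isolates the effect of the helix and serves partners that need a whole CH2.
4. Add a shorter prey spanning the CH2-to-repeat junction to narrow the site. If CH1 binding is plausible, use the whole region instead.
5. Compare growth from 0 to 200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, because weak and strong pairs can look alike without it. This range comes from conventional LexA assays, so adjust it to our strain. Tolerance ranks preys but does not measure affinity.
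6. Blot weak preys, since missing protein also prevents growth.
7. Test bait point mutants and equivalently truncated paralogues, because an opened fold may stick nonspecifically.
8. If you can screen random fragments, take the largest start and smallest end among positives as the shared region, which may not bind alone. If many positives never extend past one residue, suspect an inhibitor beyond it and use matched constructs to exclude library bias.
9. Test cellular relevance separately. Improved growth suggests masking but proves neither that mechanism nor a function.

Outside β-spectrins, evidence for this particular cut is lacking, so treat it as a hedge alongside intact domains.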